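A fluffy yeast colony turns smooth when it loses the adhesion gene FLO11, and many other genes change their activity. Shape seems responsible, yet an equally smooth mutant lacking a cell wall gene changes very few. Removing FLO11 also disturbs its own regulators, possibly by feedback. Even a perfectly aimed deletion can do several things.

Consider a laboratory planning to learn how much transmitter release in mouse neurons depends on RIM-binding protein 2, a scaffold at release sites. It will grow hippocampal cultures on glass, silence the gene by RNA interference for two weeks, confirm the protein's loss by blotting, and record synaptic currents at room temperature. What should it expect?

Here too, a living network has time to adjust to a missing member, and its adjustments enter the result. The scaffold's own job is the counterpart of colony shape, while its working partners resemble the disturbed regulators. If they decline, any weakening of the currents could exaggerate the scaffold's direct contribution.

In fly larval motor neurons, silencing the related gene Rbp roughly halves the messenger RNA of its partner unc-13 and lowers two others, cac and Rim. The mechanism is unsettled, and in mice this is only a suspicion, but neither a target blot nor an off-target search can dismiss it. The laboratory should measure the corresponding Munc13, calcium channel and RIM transcripts against a non-targeting control, then check decreases by staining synapses. Any partner that falls belongs in the description of what was knocked down.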